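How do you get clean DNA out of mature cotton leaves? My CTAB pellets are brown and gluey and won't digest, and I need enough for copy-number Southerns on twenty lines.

I would isolate crude nuclei before CTAB lysis. The brown is oxidized phenolics and the glue is polysaccharide, and this removes most of both before they reach the DNA. Brown pellets are rarely worth rescuing.

Grind 2 g of deveined leaf in liquid nitrogen and stir into 20 mL of ice-cold 0.35 M glucose, 100 mM Tris pH 8, 5 mM EDTA and 2% PVP-40, with fresh 0.1% ascorbic acid and 0.2% mercaptoethanol. Spin at 2,700 g for 20 minutes in the cold and discard the supernatant, repeating if it is slimy.

Lyse the pellet for 30 minutes at 65°C in 8 mL of your CTAB buffer containing 1.4 M NaCl, 2% PVP and 1% mercaptoethanol. Extract twice with chloroform and isoamyl alcohol (24:1) in a hood, then add 0.6 volumes of room-temperature isopropanol. Hook the DNA out, since spinning brings the glue down too. Wash in 70% ethanol, dissolve in TE and treat with RNase. If it remains gummy, adjust to 2 M NaCl and reprecipitate with two volumes of ethanol, or use an anion-exchange column.

Allow 15 to 20 µg per lane, measured by fluorometry, and digest overnight with 5 units per µg. Test two samples with HindIII or EcoRI before doing all twenty. If you can wait, cut the plants back, because fresh growth extracts far more cleanly.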